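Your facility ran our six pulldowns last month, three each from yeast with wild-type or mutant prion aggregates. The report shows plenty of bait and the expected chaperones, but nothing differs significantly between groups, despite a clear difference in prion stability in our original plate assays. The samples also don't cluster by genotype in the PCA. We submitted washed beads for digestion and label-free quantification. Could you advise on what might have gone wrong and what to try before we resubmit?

My best bet is that any difference is too small for three label-free pulldowns per group to resolve. Recovering bait and chaperones suggests that capture and digestion worked, and the PCA suggests that sample variation outweighs genotype.

Start by reanalyzing the existing data. Normalize to bait, excluding peptides affected by the mutation, and examine Hsp104, Ssa, Ssb and Sis1 without imputation. If samples group by preparation day, bait yield or run order, handling is the likely problem. In that case, prepare five or six cultures per genotype in balanced batches, with brief, timed washes and an untagged control. Tight replicates with ratios near one instead suggest similar binding in these strains.

Next, you may be capturing mostly soluble bait, or the unstable prion may have been lost during growth. Plate some of each harvested culture to score prion retention, and compare lysate, cleared input and eluate on a semi-denaturing agarose gel. If aggregates vanish during clearing, spin more gently, around 500 g for two minutes. If monomer dominates, enrich aggregates on a sucrose cushion first.

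If your bait is a co-expressed Sup35 NM fragment, it can sometimes mask a mutant's effect, even at single copy with the matching mutation. Run wild type and mutant with and without it on the same gel. If a size difference appears only without it, switch to tagged full-length Sup35 carrying the matching mutation and confirm that the difference survives.

Finally, stability can change through fragmentation or transmission without any change in binding partners, and altered polymer size on that gel would support this. I'd resubmit only after these checks, using targeted quantification for promising chaperones, or mild crosslinking if you suspect that transient contacts are washing away.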